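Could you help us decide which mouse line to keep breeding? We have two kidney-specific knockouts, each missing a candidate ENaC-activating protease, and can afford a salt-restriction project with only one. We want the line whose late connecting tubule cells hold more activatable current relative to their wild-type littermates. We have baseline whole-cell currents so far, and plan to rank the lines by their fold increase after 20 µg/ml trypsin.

Raw fold increases could select the wrong line. Current in this segment climbs unprompted, possibly differently between genotypes, and the trypsin response fades after peaking at roughly 3–5 minutes.

Verify that window in pilots, since support for it is limited. Then alternate amiloride and washout continuously in two-minute cycles, starting trypsin at zero. Score every cell as its amiloride-sensitive current at +3 minutes over that at −1 minute. Record mock-treated cells from each knockout and each littermate group, and deduct their mean score from the corresponding treated scores. Base your breeding decision on the corrected knockout-versus-littermate differences.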